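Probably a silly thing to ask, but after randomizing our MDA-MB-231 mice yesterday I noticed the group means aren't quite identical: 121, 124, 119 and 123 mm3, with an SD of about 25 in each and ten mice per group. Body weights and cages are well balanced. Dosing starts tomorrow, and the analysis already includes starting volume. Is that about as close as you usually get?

Yes, that's about as close as you usually get, so keep the groups as they are and start dosing tomorrow. With an SD of 25 mm³ and ten mice per group, the standard error of each mean is about 8 mm³, and your means span only 5 mm³. That's tighter than simple randomization would typically give.

Body weights and cages are balanced, and having starting volume in the analysis accounts for the small differences that remain, so there's nothing to gain by reshuffling. Just record the randomization method and each group's baseline mean and SD for the write-up.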